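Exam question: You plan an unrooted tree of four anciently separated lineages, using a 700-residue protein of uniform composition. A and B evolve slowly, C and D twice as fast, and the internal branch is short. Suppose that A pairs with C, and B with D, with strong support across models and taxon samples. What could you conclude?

Model answer: The lineages differ in rate, which can contribute to support independently of kinship. Such side contributions can manufacture a finding, as when pain probably makes spinally injured mice walk as though they were weaker. In trees, fast lineages can attract each other and leave slow ones grouped by ancestral residues.

To explain a result, however, this bias must predict it. Here it would join C with D and leave A with B. It may well be operating, but each recovered pair contains one slow and one fast lineage, so the result would have emerged in spite of it. I would accept the split of A and C from B and D, as provisionally as any single-protein result.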